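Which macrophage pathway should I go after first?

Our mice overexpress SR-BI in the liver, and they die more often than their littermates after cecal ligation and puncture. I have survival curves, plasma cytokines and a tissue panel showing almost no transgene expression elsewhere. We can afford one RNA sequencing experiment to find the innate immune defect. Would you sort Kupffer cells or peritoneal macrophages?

Going straight from survival curves to immune profiling assumes that the deaths are immune in origin. Mouse adrenals get their stored cholesterol from HDL, so extra liver SR-BI can nearly empty them and blunt corticosterone during sepsis, despite negligible adrenal expression.

Before sequencing, stain resting adrenals with Oil Red O and compare septic corticosterone between genotypes. Repeat the survival experiment, giving each genotype a glucocorticoid-plus-mineralocorticoid arm and a vehicle arm. Judge rescue within each genotype, since steroids can close the gap by harming littermates. Rescue alongside low lipid and corticosterone suggests an adrenal contribution.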